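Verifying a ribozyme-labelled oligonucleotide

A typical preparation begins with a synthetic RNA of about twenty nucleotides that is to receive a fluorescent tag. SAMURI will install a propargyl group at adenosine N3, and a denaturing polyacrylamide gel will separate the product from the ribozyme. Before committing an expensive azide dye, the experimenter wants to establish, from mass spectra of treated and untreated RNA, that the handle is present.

The correct mass depends on when the sample is taken. Directly after a one-hour reaction, the product is 38 Da heavier than its parent. After gel purification it is only 28 Da heavier, yet it remains reactive towards azides. Judging it by the calculated propargyl mass alone therefore risks wasting labelled RNA. The loss probably reflects ring opening and deformylation, although the respective roles of handling and time are unsettled.

Record a spectrum at both stages, then test the purified material. One suitable mixture contains 10 μM RNA, 1 mM biotin azide, 500 μM CuBr and 1 mM TBTA in water/DMSO/tert-butanol (5:3:1). After 1 hour at 37 °C, run it on a gel next to unclicked product. Unmodified RNA is a misleading comparator, because the modification itself alters migration.

For nucleoside analysis, extract m/z 296.13. The converted nucleoside escapes a search at 306.12 and lies under guanosine in the 260 nm trace.

A preparation that reads +28 Da and shifts after clicking should be carried forward to dye coupling.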